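Read hastily, a mutant of the horse virus protein Rev says that its copies must join together to export even short RNAs from the nucleus. But the mutation that prevents joining also misplaces the protein, and directing it back to the nucleus restores some export. One edit can break two things, inflating the importance of the one you meant to break.

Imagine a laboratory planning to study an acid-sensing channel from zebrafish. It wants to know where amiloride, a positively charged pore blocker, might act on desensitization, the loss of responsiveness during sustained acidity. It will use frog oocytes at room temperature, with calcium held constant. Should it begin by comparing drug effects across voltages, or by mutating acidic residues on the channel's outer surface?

The second route asks one edit to remove only binding. Yet those residues may also operate the channel, much as Rev's residue also determines its location. Damaged gating could pass for a missing drug site.

In mammalian ASIC3, such mutations erase amiloride's shift of steady-state desensitization but also alter gating without drug. Positive voltage, which weakens block, nearly erases the shift as well, while other gating effects remain. The pore is probably involved.

The fish channel may behave differently, so start with voltage. Compare block, desensitization speed and the half-desensitizing pH individually at −70 and +50 mV, with and without drug. Then test any suggested site using mutants whose drug-free gating is normal.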